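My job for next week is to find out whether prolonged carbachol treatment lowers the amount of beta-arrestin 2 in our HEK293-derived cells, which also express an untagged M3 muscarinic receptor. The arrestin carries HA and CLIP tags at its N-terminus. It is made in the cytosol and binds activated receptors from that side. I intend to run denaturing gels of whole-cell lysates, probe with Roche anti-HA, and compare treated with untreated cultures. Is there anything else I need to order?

Those tags and that antibody make me pause. When an M3 variant itself carries a signal peptide and extracellular HA and CLIP tags, Roche anti-HA misses its predominant, mature, N-glycosylated form on denaturing blots from HEK293-derived cells. Only a weaker, faster band shows up, so most of the receptor goes uncounted.

But the form that gets missed is a product of the secretory pathway, and my tags are on arrestin. Arrestin is made in the cytosol and stays on that side of the membrane even when it follows a receptor to endosomes. It has no equivalent mature form. The M3 receptor in my cells only supplies the stimulus, and I am not blotting for it.

So this is ordinary densitometry. I'll load equal amounts of protein from independent treated and untreated cultures and image within the linear range. For each lane, I'll subtract background from the arrestin band, divide by the loading signal, and express the result relative to untreated cells. There is nothing to order, and I'll use the anti-HA we have.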